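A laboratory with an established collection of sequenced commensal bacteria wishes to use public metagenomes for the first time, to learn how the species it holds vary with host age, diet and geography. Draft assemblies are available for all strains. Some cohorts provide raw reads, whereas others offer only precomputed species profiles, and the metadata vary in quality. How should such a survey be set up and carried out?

The most practical approach is to use one profiler and database version throughout, analyse each cohort separately, and then combine the results.

1. Check the assemblies with CheckM2, aiming for over 90% completeness and under 5% contamination. Classify them with GTDB-Tk and match them to the profiler's species, since names differ between taxonomies.
2. For human hosts, start with curatedMetagenomicData, which provides uniform MetaPhlAn profiles and curated metadata.
3. Process additional raw reads with the same version, after quality trimming and host removal. Analyse incompatible precomputed profiles separately, as replication.
4. Before joining strains to profiles, run simulated reads from a few assemblies per species, plus any unassigned ones, through each MetaPhlAn version and database used. Its markers can label a whole species differently from genome similarity, giving false absences. Adopt its label where consistent, and test every strain where results are mixed.
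5. Harmonise age, diet, country, disease and antibiotic use, leaving unknowns as missing. Keep one sample per person and set a depth floor, such as five million reads.
6. Model prevalence and abundance separately, for example with MaAsLin 3, adjusting for depth and available confounders. Pool effects by random-effects meta-analysis and control the false discovery rate.

Geography is often confounded with study methods, so multi-country cohorts are particularly valuable. For species missing from the database, use sylph or competitive read mapping against the assemblies plus a broad reference catalogue. Piloting two cohorts first will expose naming and metadata problems before the large downloads.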